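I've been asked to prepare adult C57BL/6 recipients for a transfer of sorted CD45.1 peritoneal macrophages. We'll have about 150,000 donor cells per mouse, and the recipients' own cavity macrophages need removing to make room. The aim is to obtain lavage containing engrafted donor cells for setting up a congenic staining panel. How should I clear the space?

Clodronate liposomes come to mind, though they travel beyond the injection site, and a tool that hits several populations can get one blamed for the loss of all. Even a low intraperitoneal dose kills most Kupffer cells, which TIM4-negative cells replace, and seems to thin omental macrophages.

But that misleads only if I attribute an outcome to the missing cavity cells. I'm attributing nothing. I need room for a graft, and the ordinary method provides it.

I'll make 12.5 µl of 5 mg/ml stock up to 250 µl with PBS and inject it intraperitoneally. That 0.0625 mg should clear the residents without overt neutrophilia. Eight days later I'll transfer the donor cells.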